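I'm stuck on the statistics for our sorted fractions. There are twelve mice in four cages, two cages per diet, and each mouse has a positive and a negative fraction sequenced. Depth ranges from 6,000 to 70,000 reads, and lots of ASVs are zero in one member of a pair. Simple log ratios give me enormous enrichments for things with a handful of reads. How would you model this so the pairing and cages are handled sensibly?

I'd model the raw counts with a negative binomial mixed model for each ASV, which handles zeros without pseudocounts and gives small counts appropriately little weight. In glmmTMB, with family nbinom2, I'd start with:

count ~ fraction * diet + (1 | cage) + (1 | cage:fraction) + (1 | mouse) + offset(log(depth))

The mouse term handles pairing, provided IDs are unique, and cage:fraction lets enrichment vary between cages.

- Filter first, without regard to fraction, keeping perhaps ASVs with at least 10 reads in four or more mice. Keep pairs with one zero, and collapse to genus if the data remain sparse.
- Use emmeans to get the positive versus negative contrast, report intervals, and apply Benjamini-Hochberg correction. These enrichments are relative to the rest of the community.
- Treat diet comparisons as exploratory. The cage is the experimental unit, and with two per diet, model p-values will be optimistic. A cage-level permutation test cannot give a two-sided p below one third.

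Expect some singular fits with only four cages. If many fail, use DESeq2 with ~ mouse + fraction, poscounts size factors and fold-change shrinkage. That preserves pairing and tames the huge ratios, but ignores cage differences in enrichment.

Either way, plot each mouse's enrichment colored by cage, and trust the taxa that agree across cages and are scarce in your blanks.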